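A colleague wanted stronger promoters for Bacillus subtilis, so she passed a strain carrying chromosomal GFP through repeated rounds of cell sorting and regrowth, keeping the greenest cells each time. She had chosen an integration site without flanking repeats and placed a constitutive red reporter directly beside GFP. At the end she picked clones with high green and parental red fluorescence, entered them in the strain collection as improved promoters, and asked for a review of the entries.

These entries are premature. The sorter rewards extra GFP copies and gives no reward for red. Duplications arise even without repeats, can outcompete promoter mutations, and can end between adjacent reporters, producing exactly this appearance.

She should run qPCR for gfp and a distant single-copy locus after minimal regrowth. Subtract reference Ct from gfp Ct, then subtract the parent's difference to obtain ΔΔCt. At near-perfect efficiency, copy number is 2^(−ΔΔCt). She should also sequence each promoter and call it improved only when the change raises expression after reconstruction in the parent.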